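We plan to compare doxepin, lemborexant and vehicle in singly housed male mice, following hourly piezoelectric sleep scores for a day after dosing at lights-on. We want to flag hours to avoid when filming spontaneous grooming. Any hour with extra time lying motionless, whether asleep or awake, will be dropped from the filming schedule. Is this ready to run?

**Best answer:** Most people would ask about signals from cagemates, but your mice live alone.

More interesting is that you're comparing treatments on a score with two contributors, which misleads when a change in one is credited to the other. Protein gels can test soft, probably from trapped bubbles, and be blamed for a weak network. Likewise, piezo can overstate sleep especially under doxepin, probably by counting quiet wakefulness, so claiming equal sleep across drugs requires EEG/EMG.

That error only matters if your decision separates sleep from waking stillness, and yours treats them alike. An hour flagged because the mice lay awake and sedated is still an hour you want to drop. Run it as planned, compare each drug with vehicle hour by hour, and strike out the hours with excess, spot-checking the remaining hours on film because some waking stillness may be scored as wake.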